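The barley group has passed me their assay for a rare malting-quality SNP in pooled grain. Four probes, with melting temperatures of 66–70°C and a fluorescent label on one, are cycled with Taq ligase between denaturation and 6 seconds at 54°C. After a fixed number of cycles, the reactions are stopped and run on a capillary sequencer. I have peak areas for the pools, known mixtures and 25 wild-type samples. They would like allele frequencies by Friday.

Rare alleles and a cycling ligase make me wonder whether there is a read hold to shorten. That matters when a dye is measured in every cycle, because the ligase appears to keep making false joins during the warm hold, even above the probes' melting temperatures. Here, though, the program has only two steps, and fluorescence is measured in the capillary after the reaction has stopped. There is no read hold to contribute background. I'll keep the protocol and do an ordinary endpoint calibration.

1. I'll confirm that pools, mixtures and controls had matching DNA input and cycle numbers, because endpoint yield depends on both.
2. I'll identify the ligated product by size, flag off-scale peaks for reinjection, and divide each product area by the internal size standard's area to allow for injection differences.
3. I'll plot that ratio, y, against known frequency and fit y = a + b × frequency over the linear range. Mixtures that have reached plateau stay out of the fit.
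4. The ordinary ligation step can still make some false product, so I need the wild-type ratios' mean m and standard deviation s. My limit is (m + k × s − a)/b, with k set to 3 for detection and 10 for quantification. I add k × s because more allele means a larger peak.
5. I'll estimate each pool's frequency as (y − a)/b. Anything beyond the linear range needs repeating with fewer cycles and matching standards.
6. I'll check recovery on known genomic mixtures that were left out of the calibration, looking for agreement across the working range.

On Friday I'll send frequencies for the quantifiable pools, mark the others as either trace or undetected, and state both limits alongside the table.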